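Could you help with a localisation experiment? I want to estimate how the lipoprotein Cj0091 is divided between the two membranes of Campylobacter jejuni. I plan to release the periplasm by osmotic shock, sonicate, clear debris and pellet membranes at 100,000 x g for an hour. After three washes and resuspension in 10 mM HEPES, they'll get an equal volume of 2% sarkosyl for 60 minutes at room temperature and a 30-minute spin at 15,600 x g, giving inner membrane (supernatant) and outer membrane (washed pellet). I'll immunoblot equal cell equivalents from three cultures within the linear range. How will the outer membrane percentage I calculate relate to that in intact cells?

Your figure will probably underestimate the outer membrane share in intact cells, by an amount this protocol cannot tell you.

What you are measuring is sarkosyl insolubility. That tracks location well for porins, which are firmly embedded in the outer membrane. A lipoprotein may be held only by its acyl chains, and an hour in 1% sarkosyl can extract it from either membrane. In addition, you collect membranes at 100,000 x g but recover them at only 15,600 x g, so small outer membrane fragments can stay in the supernatant. Both losses get scored as inner membrane. Replicates and linear blots will simply reproduce that bias.

Strong enrichment in the pellet would support an outer membrane location, but signal in the supernatant would not establish an inner membrane pool. For a percentage, separate the membranes without detergent on a sucrose density gradient, and check the separation with MOMP and an inner membrane marker such as succinate dehydrogenase. If you keep sarkosyl, ultracentrifuge the extract, include a known outer membrane lipoprotein, and report the result as percentage insoluble.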